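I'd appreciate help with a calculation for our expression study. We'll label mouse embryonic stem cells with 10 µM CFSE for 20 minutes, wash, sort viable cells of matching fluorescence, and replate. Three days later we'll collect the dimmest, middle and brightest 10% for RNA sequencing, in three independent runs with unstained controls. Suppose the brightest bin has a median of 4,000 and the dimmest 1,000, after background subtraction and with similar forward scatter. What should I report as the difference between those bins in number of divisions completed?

Let's follow the dye. It enters the cells, esterases make it fluorescent, and some attaches covalently to proteins while the rest leaks or washes out. We then sort for matching fluorescence, so the cells start from about the same value. Each division roughly halves that value, and we can write the final signal as the starting signal, times the fraction surviving other losses, divided by two for every division.

Where else can the dye go? Unbound dye leaves and labelled proteins are degraded, especially during the first day. That loss is large enough to spoil an absolute division count from day zero. But we are taking a ratio between cells from the same culture, so shared loss cancels. To invent even one division, the dim cells would have to retain only half as much label for reasons unrelated to division, and to explain the whole gap, only a quarter. Pumps cannot export protein-bound dye, and the late signal sits mainly on long-lived proteins, so such a large difference is unlikely within one stem cell culture.

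Next we ask whether the halving starts from equal amounts and proceeds evenly. A starting gate spanning 1.3-fold would allow at most about 0.4 of a division, and slightly unequal daughters add some spread. Picking the extreme tenths favours these errors, so they could inflate our answer somewhat. However, the initial sort limits the first, and similar forward scatter argues against grossly unequal sizes. At the detector, autofluorescence would compress the ratio, but we have already subtracted it.

That leaves log2(4,000/1,000) = 2. We should report that the dimmest bin completed approximately two more divisions than the brightest over the three days, as estimated from median CFSE dilution. We can calculate this separately for each run and give the mean and spread.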